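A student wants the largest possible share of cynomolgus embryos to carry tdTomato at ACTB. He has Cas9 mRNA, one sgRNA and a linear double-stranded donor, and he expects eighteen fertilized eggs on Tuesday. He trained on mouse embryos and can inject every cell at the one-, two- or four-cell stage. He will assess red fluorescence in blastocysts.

Question 1: What is the customary choice, and why does it fail?

Mouse practice suggests two cells, or four to approach monkey genome activation. However, cynomolgus knock-in declines markedly at two cells and further at four.

Question 2: What should he do?

He should inject pronuclear zygotes, including CasRx mRNA and three or four POLQ guides to transiently reduce competing microhomology-mediated end joining.

Question 3: What would justify injecting later?

The ranking has limited support, so he could switch if later injection repeatedly gave more positive blastocysts per injected embryo than concurrent zygote controls.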